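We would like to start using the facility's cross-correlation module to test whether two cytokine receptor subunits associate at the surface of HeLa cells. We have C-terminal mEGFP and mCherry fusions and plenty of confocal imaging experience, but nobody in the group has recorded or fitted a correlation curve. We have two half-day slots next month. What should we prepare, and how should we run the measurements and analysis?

Use the first slot for calibration and controls, and the second for your receptors.

1. Prepare a membrane-anchored mEGFP-mCherry tandem as a positive control, two unrelated membrane proteins as a negative, and each color alone for bleed-through.

2. Transfect cells on #1.5 glass a day ahead with about a tenth of your usual DNA, since FCS needs dim cells. Check surface localization and use phenol red-free medium.

3. Have facility staff help set the correction collar and pinhole, and calibrate with roughly 20 nM Alexa 488 and 568.

4. Start with 1 to 2 µW each at 488 and 561 nm, interleaved if available to remove bleed-through. Focus on flat basal membrane away from ER and vesicles.

5. Record five 20 s runs in each of 15 to 20 cells per condition, with and without ligand, repeating the controls. Discard runs with spikes or drift, which mimic association.

6. Fit a 2D diffusion model, with microsecond blinking terms for the autocorrelations only. An extra decay near 1 ms can be receptor inside the cell, since the focus reaches into the cytoplasm. Double the pinhole diameter on a few cells, and if that decay slows, fit it as fast 3D diffusion rather than blinking.

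7. After background and bleed-through correction, divide the slow cross-correlation amplitude by the slow green amplitude to estimate the fraction of red bound. Intracellular receptor can still dilute this estimate, so favor cells with little internal signal.

Judge against your controls, because even tandems often reach only about 0.5, owing to dark mCherry and imperfect focal overlap. Endogenous subunits can also mask association. If bleaching dominates, ask about line-scanning FCCS.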